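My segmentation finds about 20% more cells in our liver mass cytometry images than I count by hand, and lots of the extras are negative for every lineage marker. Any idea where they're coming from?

My best bet is that hepatocytes are being split. They're large and often binucleate, so nuclear segmentation counts some twice or carves off cytoplasmic fragments, which look negative in an immune-focused panel.

Overlay 50 extras on the DNA and histone channels. If they lie within hepatocytes, segment with a membrane marker such as E-cadherin or beta-catenin and increase the expected diameter, checking that lymphocytes survive.

If they have slim, real nuclei along sinusoids, they're probably endothelial or stellate cells that your panel and hand count miss. Keep them as unassigned.

If they lack a convincing nucleus, suspect noise or debris, and apply hot pixel removal with minimum area and DNA thresholds. Avoid filtering on lineage negativity alone, because you'd lose real cells.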